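Can a metal disturb bacteria without changing their initial growth rate? It can, because that rate combines maximal speed with apparent affinity for nutrients. If one rises while the other falls, the culture's early heat output looks normal. Any measurement that merges opposing contributions can be small while each contribution is large.

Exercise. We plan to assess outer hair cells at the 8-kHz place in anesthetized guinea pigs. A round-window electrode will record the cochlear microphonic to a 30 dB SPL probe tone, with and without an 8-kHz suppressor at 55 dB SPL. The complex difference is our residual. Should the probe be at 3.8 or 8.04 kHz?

Solution. The residual merges currents from all the cells that the suppressor saturates, and opposing currents subtract, as the two growth parameters offset each other. An 8.04-kHz probe peaks among those cells, where its phase turns rapidly with position. A healthy region could therefore look feeble.

Choose 3.8 kHz, which should drive them nearly in step. In chinchillas with a 4-kHz probe, a nearby suppressor leaves a residual about 18 dB below the probe-alone microphonic, against 8 dB for one about an octave higher. The residual reports on the suppressor's place, here 8 kHz. Those sizes aren't established for guinea pigs, so pilot both arrangements at several neighboring frequencies, and require residuals at least 6 dB above noise.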